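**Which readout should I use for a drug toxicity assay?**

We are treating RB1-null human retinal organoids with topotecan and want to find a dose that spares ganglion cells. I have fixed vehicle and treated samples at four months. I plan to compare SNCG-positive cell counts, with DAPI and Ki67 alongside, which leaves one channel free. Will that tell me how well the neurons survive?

Not reliably. Proliferating cone precursors also stain for SNCG, inflating your vehicle counts, so killing tumor could look like killing neurons.

Spend the free channel on a cone marker, read in the same cells. Another ganglion antibody may share the problem. Try RXRγ, or tumor-labeling CRX or OTX2 if RXRγ marks control ganglion cells. At each dose, use z-stacks to count SNCG-positive, cone-negative candidates per organoid. Keep double-positives separate and score Ki67 in both groups. This readout hasn't been benchmarked, so cross-check a key dose by single-cell sequencing if possible.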